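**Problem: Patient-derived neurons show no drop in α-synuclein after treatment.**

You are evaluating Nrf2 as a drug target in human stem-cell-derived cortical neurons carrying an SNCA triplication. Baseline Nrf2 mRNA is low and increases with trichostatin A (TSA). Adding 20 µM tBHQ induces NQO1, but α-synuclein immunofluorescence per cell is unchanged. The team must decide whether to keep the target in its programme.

Keep the target until you have tested it with an activator that the neurons tolerate. In mouse cortical neurons, tBHQ triggers Nrf2-independent stress and some death from roughly 10 µM, and it can switch on target genes without reducing α-synuclein. One possible explanation is that the added oxidative stress encourages aggregation. Evidence for this null is thin, and a small benefit remains possible. Human cells need their own validation, as follows.

1. Prepare astrocytes and astrocyte-free neurons in separate wells. Dose each for 8 hours with vehicle, CDDO-TFEA at 5, 50 and 250 nM, or tBHQ at 1, 10 and 50 µM. Include your current dose.
2. Read Nrf2 activation by SRXN1 qPCR in astrocytes, since neurons with a repressed gene will not respond.
3. Read stress by JUN qPCR in neurons, and check their viability after 24–48 hours.
4. Compare JUN between compounds at the same SRXN1 induction. This step matters most, because it separates a gentle activator from an underdosed one. Carry forward an active dose with no JUN response or cell loss. Expect CDDO-TFEA near 250 nM to be the best candidate, but remember that it is an electrophile whose window may differ in your line.
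5. Pretreat with 1 µM TSA for 8 hours, then apply that activator for 24 hours. Verify increased Nrf2, HMOX1 and NQO1 transcripts.
6. Measure α-synuclein again. A real Nrf2 effect should be missing with either drug alone and in an Nrf2-knockout line.
7. Confirm in fibril-seeded cultures. Look for less aggregate staining, phospho-Ser129 and Triton-insoluble protein, with soluble and synaptic α-synuclein preserved.

If JUN still rises while α-synuclein holds steady, try another activator. You can also avoid both drugs by directing dCas9-VP64 and MS2-p65 to the human Nrf2 promoter with three MS2-tagged guides. Allow about four days and retain the knockout control.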